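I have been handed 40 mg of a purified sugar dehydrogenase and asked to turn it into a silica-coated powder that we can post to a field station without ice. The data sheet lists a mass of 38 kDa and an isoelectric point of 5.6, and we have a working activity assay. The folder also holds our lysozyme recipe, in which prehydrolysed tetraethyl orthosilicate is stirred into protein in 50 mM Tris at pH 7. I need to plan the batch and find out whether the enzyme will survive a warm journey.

Before I copy that recipe, I should think about charge. Lysozyme is positive at pH 7 and attracts the negatively charged silica. My enzyme will be negative. In Tris I could get essentially no filterable powder, probably because that attraction is missing.

I will therefore start with 50 mM glycine at pH 7.4, without Tris or additives, which can give nearly complete capture. It barely buffers there, so I must watch the pH. Adding magnesium to Tris is tempting, but it can make a precipitate while leaving most protein dissolved. Calcium is the better fallback. The evidence for glycine is narrow and its mechanism unproven, so I will test it first.

1. I will set up 1 mL reactions at 1 mg/mL protein in glycine, in Tris, and in Tris with 20 mM calcium chloride, each with a protein-free blank. Each gets prehydrolysed tetraethyl orthosilicate at 1:50.
2. After one hour, I will spin at 14,500 × g, wash with water and assay the liquids. Capture is 1 − (protein mass in supernatant and wash)/(input mass).
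3. I will scale up whichever captures most, collect on a 0.7 μm glass-fibre filter, assay the filtrate, wash, and dry for 24–48 hours. I expect roughly 2.5–3.5 mg of powder per milligram of enzyme.
4. I will release each milligram of powder for one hour in 1 mL of equal parts 50 mM Tris at pH 7 and 190 mM sodium fluoride at pH 2.9, using hydrofluoric acid precautions. After buffer exchange, I will check recovery against input, budgeting about 0.27 mg of protein per milligram of powder.
5. I will stress powder and untreated solution at 37 °C for seven days and, separately, at 95 °C for 2.5 hours. Then I will compare them with unstressed enzyme by SDS-PAGE, circular dichroism, light scattering and activity.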